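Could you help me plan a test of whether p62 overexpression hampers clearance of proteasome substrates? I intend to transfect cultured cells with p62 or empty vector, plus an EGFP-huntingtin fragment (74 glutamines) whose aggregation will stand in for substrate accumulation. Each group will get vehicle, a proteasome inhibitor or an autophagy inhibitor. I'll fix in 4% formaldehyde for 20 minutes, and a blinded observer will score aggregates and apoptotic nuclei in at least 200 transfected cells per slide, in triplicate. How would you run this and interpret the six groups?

If p62 hampers proteasomal clearance, it should increase aggregation, and probably apoptosis, in vehicle-treated cells. It should add little once the proteasome is inhibited, because that route is already blocked, but should still add to the effect of autophagy inhibition. The reverse pattern would point to autophagy, while an undiminished increase under both drugs would suggest another action, such as direct promotion of aggregation.

Expanded huntingtin can itself burden the ubiquitin-proteasome system, which might seem to spoil it as a reporter. However, all six groups receive the same fragment, so that burden is part of their shared baseline. It would hide a p62 effect if it left almost no proteasomal clearance to lose. That is unlikely in a short transfection, and your design already checks it: more aggregation with proteasome inhibitor in the empty-vector cells shows that capacity remained.

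I would keep total DNA constant, use about three parts p62 or empty vector to one part huntingtin plasmid, and fix at around 48 hours. Add drugs for roughly the last 12 to 24 hours, at doses that leave most cells attached and aggregate frequency well below its ceiling. Score both outcomes as percentages of EGFP-positive cells, and compare the p62 effect across treatments using independent transfections as replicates.

The straightforward interpretation holds. A p62 effect that shrinks under proteasome inhibition but persists under autophagy inhibition would support impaired clearance of proteasome substrates.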